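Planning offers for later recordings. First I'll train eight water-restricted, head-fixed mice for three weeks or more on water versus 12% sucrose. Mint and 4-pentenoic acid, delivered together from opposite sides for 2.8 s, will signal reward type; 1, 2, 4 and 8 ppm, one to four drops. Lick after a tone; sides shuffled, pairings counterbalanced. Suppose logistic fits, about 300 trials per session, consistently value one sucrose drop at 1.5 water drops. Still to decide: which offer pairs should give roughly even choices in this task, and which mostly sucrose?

Let's follow an offer from the odour source to the fitted number. First the vapour passes through tubing, where some 4-pentenoic acid can stick and bleed into later trials. That could blur the concentration steps, but they are twofold apart and the presentation lasts 2.8 s. Next the two streams reach the nose, where they can mix, and the mouse has to assign each to a side. If either loss were severe, we would see choices that barely tracked quantity or simply followed a side. Consistent fits with sides shuffled and pairings counterbalanced argue against that.

Then the mouse turns concentration into expected drops. Since 1, 2, 4 and 8 ppm mean one to four drops, could it be comparing intensities instead? It has had weeks to learn the mapping, and our fit already relates its choices to drops using these same cues. Some distortion might move an individual pair a little, but it would have to be large to reorder the offers.

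Finally, the drops are drunk, and thirst falls over 300 trials. The value of sucrose may drift, making 1.5 a session average. That could tip close offers early or late, but the average is what we need for planning similar sessions.

So we can multiply sucrose drops by 1.5 and compare with water. Two sucrose against three water should give roughly even choices. Three sucrose against four water is next closest, at 4.5 against 4, with a slight lean to sucrose. Equal drop numbers should give mostly sucrose, and any offer with more sucrose than water should do so more strongly, with exact percentages set by the fitted slope. To bracket indifference, we should also include one against two and two against four, which lean to water, and one sucrose against three or four water, which clearly favour it.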